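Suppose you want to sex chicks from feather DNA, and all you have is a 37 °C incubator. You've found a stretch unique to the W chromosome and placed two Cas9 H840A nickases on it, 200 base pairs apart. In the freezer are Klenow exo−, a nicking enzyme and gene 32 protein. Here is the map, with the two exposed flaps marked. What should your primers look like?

Follow the polymerase from the left. It travels along and meets the right-hand Cas9, which, as far as we can tell, won't budge. Does the right-hand flap get copied? No. So a primer matching only that flap cannot use this strand, however good its Tm looks.

Keep your nicking tail and flap match, but run each primer another 15 to 25 bases inward. Calculate the Tm of those extra bases alone, and get it above 50 degrees. That rule of thumb leaves room for gene 32 protein, which weakens the pairing.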